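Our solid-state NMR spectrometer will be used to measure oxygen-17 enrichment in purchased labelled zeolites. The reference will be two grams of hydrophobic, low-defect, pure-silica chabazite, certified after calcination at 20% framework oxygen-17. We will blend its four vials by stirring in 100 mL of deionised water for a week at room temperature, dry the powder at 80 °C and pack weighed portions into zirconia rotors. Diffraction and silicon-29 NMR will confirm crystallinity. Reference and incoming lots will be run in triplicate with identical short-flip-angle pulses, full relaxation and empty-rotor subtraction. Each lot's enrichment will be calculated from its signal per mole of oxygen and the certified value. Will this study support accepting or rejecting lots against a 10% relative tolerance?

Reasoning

Oxygen-17 is quadrupolar, so different sites can respond unequally to a pulse, but short flip angles and full relaxation largely remove that bias. Zirconia contributes natural-abundance oxygen-17 at about 0.04%, some 500 times below the reference enrichment, and empty-rotor subtraction deals with it. Neither effect should threaten a 10% tolerance.

Every result also depends on the reference still containing 20% oxygen-17 after blending. Two grams of silica hold about 0.067 mol of oxygen, whereas 100 mL of water holds about 5.6 mol, an excess of more than eightyfold. Any framework oxygen that exchanges is therefore effectively replaced by unlabelled oxygen, and complete equilibration would leave only about 0.3% enrichment.

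Zeolite frameworks can exchange oxygen with liquid water at room temperature, because bonds, including silicon–oxygen–silicon links, open and close reversibly. A hydrophobic, low-defect silica should exchange much more slowly than an aluminosilicate, since little water enters its pores. However, external surfaces and remaining silanols still offer entry points, and a week of stirring followed by warm drying is a long exposure. Chemical stability in water does not guarantee that the same oxygen atoms remain in place.

The planned checks would miss such a loss. Exchange leaves the structure intact, so diffraction and silicon-29 spectra could look perfect, and triplicates would share the same error. If the reference fell from 20% to 18%, every lot would read about 11% too high. Even half that loss would consume half the tolerance, allowing deficient lots to pass.

As written, the study cannot be relied on for acceptance decisions. The extent of exchange in this particular material is uncertain, but the risk is credible and would go undetected. Blend the four vials dry and keep the powder sealed against moisture. With the certified value protected in this way, the measurements are likely to support the 10% tolerance.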